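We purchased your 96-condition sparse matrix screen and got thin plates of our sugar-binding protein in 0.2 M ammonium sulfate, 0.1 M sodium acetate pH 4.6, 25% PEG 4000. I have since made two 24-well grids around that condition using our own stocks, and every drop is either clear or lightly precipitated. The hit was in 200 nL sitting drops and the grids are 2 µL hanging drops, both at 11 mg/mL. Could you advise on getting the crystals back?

Your best chance is to seed from the original plates into drops made with the original screen solution. You changed both the reagents and the drop format, and either can lose a hit, though clear or lightly precipitated drops suggest that nucleation is what is missing.

1. Photograph the hit and, if possible, confirm that it is protein by UV or diffraction. Crush some plates in 50 µL of that reservoir and freeze portions. Streak seed your existing clear drops now, especially those next to precipitated ones.
2. Set screen solution and your own version side by side, in both 200 nL sitting and 2 µL hanging drops, with and without seeds. Use the original protein batch if you can.
3. If only the screen solution works, compare the final pH of both. The stated 4.6 normally describes the buffer stock before mixing, and PEG source and age also matter. Match the measured pH, or optimize with purchased solution.
4. If only small drops work, equilibration rate is the likely difference. Try seeded 1 µL sitting drops at 18 to 26% PEG and pH 4.2 to 5.0.
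5. If nothing works, suspect the protein's age or batch, and use a fresh prep.

Once crystals return, more dilute seeds and slightly less PEG often give thicker plates, and 5 to 10 mM of the sugar ligand is worth trying. You can also harvest directly from 200 nL drops.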